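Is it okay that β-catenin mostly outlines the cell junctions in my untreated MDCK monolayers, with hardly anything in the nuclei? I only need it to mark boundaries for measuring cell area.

Yes, that's exactly what healthy, untreated MDCK monolayers should look like. Most β-catenin is bound to E-cadherin at adherens junctions, and without Wnt the free pool is continually degraded, so very little reaches the nucleus. That makes it a good boundary marker, and you can go ahead and measure.

- Use a consistent height in the monolayer. β-catenin runs along the whole lateral membrane, so one confocal plane or a few upper slices gives sharper outlines than a full projection.
- Segment with Cellpose, or a watershed seeded from nuclei if you have DAPI. Check a few overlays for merged or split cells.
- Confirm the pixel calibration and exclude cells cut by the image edge.
- Match seeding density and days since confluence, because MDCK area shrinks considerably with crowding.

If you later need apical area specifically, ZO-1 gives a thinner outline at that level.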